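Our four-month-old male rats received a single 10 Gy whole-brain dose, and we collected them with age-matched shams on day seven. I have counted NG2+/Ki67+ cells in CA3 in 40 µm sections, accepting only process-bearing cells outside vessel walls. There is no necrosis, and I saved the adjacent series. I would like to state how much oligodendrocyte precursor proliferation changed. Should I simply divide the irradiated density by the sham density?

Exclude microglia first, or that ratio will probably run high. Expect dividing microglia to rise about eightfold under these conditions. They can carry NG2 labeling and retain their processes in undamaged tissue, so your criteria admit them.

Label the adjacent series for NG2, Ki67 and Iba1, and inspect each dividing cell at confocal steps of about 0.5 µm. Only nonvascular NG2+/Iba1− cells qualify as presumptive precursors. In each group, measure c, the Iba1+ fraction of NG2+/Ki67+ cells, then multiply your original ratio by (1 − c_irradiated)/(1 − c_sham).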